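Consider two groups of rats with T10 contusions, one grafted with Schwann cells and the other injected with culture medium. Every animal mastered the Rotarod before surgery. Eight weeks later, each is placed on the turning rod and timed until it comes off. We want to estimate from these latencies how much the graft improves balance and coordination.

Conventionally, any rat that fails to stay on scores zero, which treats unwillingness as disability.

Let A equal 1 if a rat tries and 0 otherwise. Let T be its latency when trying, with mean m and variance s². The conventional score is Y = AT. If refusal has probability p, independent of ability, then:

E(Y) = (1 − p)m.

E(Y²) = (1 − p)(s² + m²).

Var(Y) = E(Y²) − E(Y)² = (1 − p)s² + p(1 − p)m².

With p plausibly one third to one half in both groups, that fraction of the graft effect disappears, while the last term adds noise.

Because Y = 0 can mean A = 0 or T = 0, we must observe A separately. Define it beforehand as forepaw grasping with effort, which thoracic lesions spare, and score it blind. After two rested retries and checks of health and grip, leave refusals blank. Average the attempts, retaining their zeros.

Independence may fail, so also plan to report refusals by group and repeat the analysis using Y. The grasp criterion is unvalidated, so check it with a second blinded video rater.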